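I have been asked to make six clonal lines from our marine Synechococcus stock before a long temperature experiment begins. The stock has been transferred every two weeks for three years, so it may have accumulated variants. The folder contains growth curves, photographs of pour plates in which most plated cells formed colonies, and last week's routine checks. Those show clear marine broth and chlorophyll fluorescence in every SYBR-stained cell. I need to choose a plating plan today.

My first question is what else could end up in a picked colony. Pour plates cause trouble when a culture carries heterotrophic bacteria, which probably swim through the soft agar to the cyanobacteria. If those cyanobacteria also depend on bacterial support, liquid dilution recovers few clones. That combination would call for drying single cells onto a 0.2 µm filter over agar containing live helpers.

But last week's broth stayed clear, and every stained cell had chlorophyll. This stock has no detectable heterotrophs to swim anywhere, and it already forms colonies efficiently without them. Ordinary pour plates will do.

I will count an exponentially growing culture, check under the microscope that it is not clumped, and plate a dilution series in our usual soft agarose, aiming for a few dozen colonies per dish. After incubation at the normal light and temperature, I will pick a dozen well-separated colonies so that I have spares. Once they are scaled up, I will repeat the broth and SYBR checks to catch anything introduced by handling, and keep six lines.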